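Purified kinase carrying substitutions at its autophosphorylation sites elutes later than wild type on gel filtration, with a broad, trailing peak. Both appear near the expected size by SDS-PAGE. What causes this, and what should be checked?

A late, trailing peak most likely means the mutant is sticking to the resin or dissociating during the run. Normal SDS-PAGE mobility argues against major proteolysis but says nothing about folding or assembly.

- Column interaction is my first guess, since losing phosphates removes negative charge and may expose hydrophobic surface. Compare runs in 150 and 500 mM NaCl. An earlier, sharper peak in high salt indicates ionic binding. If it worsens, suspect hydrophobic binding and try lower salt with 100 to 200 mM arginine.
- Weakened oligomers can dissociate as they dilute, leaving a tail. In Wzc-like bacterial kinases, unphosphorylated tail tyrosines can bind the neighboring subunit, so even phenylalanine may weaken assembly, much as phosphorylation does. Inject the same volume at concentrations spanning tenfold. Earlier elution at higher concentration supports dissociation, and you should then compare the proteins at matched concentrations.
- Partial unfolding can also make the protein sticky. Compare thermal melts, and if the mutant is less stable, try colder expression, 5 to 10% glycerol and magnesium with ADP, or fewer substitutions.

Start by running wild type and mutant back to back under identical conditions. If both now trail, clean and test the column. Check recovery too, since missing protein or elution beyond the salt peak points strongly to adsorption.

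Phosphatase-treated wild type is a useful control, because similar behavior would implicate the missing phosphates rather than the substituted residues. If it or a catalytically inactive version with the sites intact forms larger oligomers than your mutant, don't use the mutant as an unphosphorylated mimic. If things remain ambiguous, SEC-MALS gives the mass independently of elution position.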